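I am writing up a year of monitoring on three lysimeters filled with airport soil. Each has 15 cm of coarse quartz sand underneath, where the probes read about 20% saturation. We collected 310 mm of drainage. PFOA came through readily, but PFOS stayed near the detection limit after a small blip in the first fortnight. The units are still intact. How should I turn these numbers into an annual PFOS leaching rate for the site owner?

A rate taken straight from your bottles could label PFOS immobile when it has been leaving the soil all year. Sand that dry contains extensive air-water interfaces, which hold PFOS far more strongly than PFOA.

Estimate the drainage needed to cross the bed as D = L(θ + KA). With thickness L = 15 cm, water content θ = 0.07, interfacial partition coefficient K = 0.15 cm and interfacial area A = 43 cm⁻¹, D is nearly 1,000 mm. You have collected about a third of that, so do not read the blip as the main breakthrough.

The estimate is uncertain severalfold, which makes direct measurement your priority. Section the sand, keeping its pore water, and extract it. Add its PFOS to the leachate total to obtain the year's release, then check the balance against the soil inventory.

Confirm the delay by running PFOS and bromide through fresh sand at similar moisture and flow, since flooding would conceal it. Next time, try fine stainless mesh over a perforated plate, and test it the same way.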